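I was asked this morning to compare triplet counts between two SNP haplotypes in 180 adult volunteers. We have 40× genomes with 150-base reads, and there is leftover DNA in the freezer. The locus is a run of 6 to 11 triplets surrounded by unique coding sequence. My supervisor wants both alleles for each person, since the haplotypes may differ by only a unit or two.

Will the genomes do? They become unreliable when longer alleles sit in something like an Alu, where few reads both cross the repeat and anchor well. That would call for deep long-read amplicons from everyone.

But this tract tops out at 33 bases and has unique flanks. Allowing 20 anchoring bases per side, I expect 20 × (150 − 33 − 40)/150, or about ten spanning reads, even for the longest allele. I'll run HipSTR on the existing alignments, apply the usual quality filters, and compare the haplotypes.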